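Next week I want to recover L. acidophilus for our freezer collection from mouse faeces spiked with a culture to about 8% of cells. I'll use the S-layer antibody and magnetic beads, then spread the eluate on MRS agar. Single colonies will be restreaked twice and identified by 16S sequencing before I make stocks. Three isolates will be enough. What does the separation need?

Every stock will come from a restreaked, identified colony, and that settles it. The column only has to make L. acidophilus easy to find on a plate.

Other live species do come through this kind of capture, even with a good antibody. If I were extracting DNA or measuring activity from the whole eluate, I would treat the bead-bound cells with 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C ahead of the column, then verify purity. In my workflow, restreaking separates any companions and identification rejects any wrong picks, however they reached the plate. I expect the great majority of colonies on MRS to be the target anyway.

So I'll label, wash away spare antibody, bind the beads, wash again and load in normal separation buffer. After rinsing the column, I'll elute and plate enough dilutions to get well-spaced colonies. I'll pick six to have some spares, restreak each twice, and freeze three that are confirmed as L. acidophilus. I'm going ahead with the ordinary separation.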